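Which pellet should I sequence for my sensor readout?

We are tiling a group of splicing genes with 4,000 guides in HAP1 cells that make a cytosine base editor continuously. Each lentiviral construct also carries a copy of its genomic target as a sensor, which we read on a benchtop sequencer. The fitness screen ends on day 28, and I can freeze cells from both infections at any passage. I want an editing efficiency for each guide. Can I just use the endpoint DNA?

The edited fraction depends on which cells multiply, even though each edit is permanent. From about three weeks, measured editing can fall and replicates can diverge despite high coverage, possibly because cells with little editor activity take over. Your endpoint could therefore understate efficiency.

Aim for days 10, 14 and 17. That timing rests on one cell line, so also sequence days 3, 6, 21 and 27. Keep consecutive harvests where editing is near its peak and both replicates and neighboring days agree. Within each infection, divide their summed edited reads by their summed total reads, per guide and position.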